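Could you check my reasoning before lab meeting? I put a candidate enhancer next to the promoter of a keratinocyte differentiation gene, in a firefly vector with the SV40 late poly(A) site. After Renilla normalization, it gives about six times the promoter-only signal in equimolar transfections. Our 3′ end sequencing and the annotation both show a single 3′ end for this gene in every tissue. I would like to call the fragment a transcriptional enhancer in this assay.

Yes, go ahead. An SV40 vector can mislead when a gene has alternative 3′UTRs, because an enhancer may improve cleavage at a weak proximal site, and the efficient SV40 site leaves no room to see that. Your gene has one 3′ end, so there is no choice between sites to overlook, and your reporter already responds. You need no extra polyadenylation constructs. Divide normalized activity with the enhancer by that without it for each independent transfection, and present the mean fold change and its confidence interval as transcriptional enhancement.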